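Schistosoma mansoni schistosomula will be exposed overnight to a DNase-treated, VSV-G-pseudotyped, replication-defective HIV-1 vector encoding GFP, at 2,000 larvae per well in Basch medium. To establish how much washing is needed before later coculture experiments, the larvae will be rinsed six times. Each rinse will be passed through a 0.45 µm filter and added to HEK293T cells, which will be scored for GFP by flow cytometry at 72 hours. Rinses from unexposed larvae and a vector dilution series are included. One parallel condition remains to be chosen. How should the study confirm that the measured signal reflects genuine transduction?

The rinses are being tested for vector still able to transduce neighbouring cells, so green fluorescence must be tied to new expression. Rinses from unexposed larvae account for autofluorescent parasite material and Basch medium. They lack everything else that accompanies a vector preparation, however, including residual plasmid and GFP protein from the producer cells. The dilution series contains those same passengers and cannot distinguish them either.

Plasmid is an unlikely source after DNase treatment, particularly without a transfection reagent. Larvae and intact larval cells cannot cross a 0.45 µm filter, and a replication-defective vector will not generate fresh particles. Protein transfer remains plausible, because virions and VSV-G-bearing vesicles pass the filter and can deliver ready-made GFP. That signal should be fading by 72 hours in dividing cells, but a few dim events could matter in the late rinses that determine the washing requirement.

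The useful control must therefore preserve entry while preventing expression from the vector genome. Heating or neutralizing VSV-G would stop both protein delivery and transduction, making a lost signal ambiguous. An integrase inhibitor would permit some expression from unintegrated DNA. A reverse transcriptase inhibitor separates the two routes cleanly. Doubts about drug penetration through the tegument, or about the parasite's own reverse transcriptases, do not apply, since the cells being scored are HEK293T and the relevant enzyme is that of HIV-1. Nevirapine inhibits the enzyme in standard packaging systems, needs no metabolic activation and is well tolerated by these cells.

Each filtered rinse should be split, with one half added to cells kept in 10 µM nevirapine from shortly before inoculation until scoring, and the other to cells given vehicle. Including one vector dilution in the drug condition will show that inhibition is effective. Fluorescence abolished by nevirapine can be counted as genuine transduction, and the washing requirement set where that component reaches background. This conventional control fits the assay well, and there is little reason to doubt it.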